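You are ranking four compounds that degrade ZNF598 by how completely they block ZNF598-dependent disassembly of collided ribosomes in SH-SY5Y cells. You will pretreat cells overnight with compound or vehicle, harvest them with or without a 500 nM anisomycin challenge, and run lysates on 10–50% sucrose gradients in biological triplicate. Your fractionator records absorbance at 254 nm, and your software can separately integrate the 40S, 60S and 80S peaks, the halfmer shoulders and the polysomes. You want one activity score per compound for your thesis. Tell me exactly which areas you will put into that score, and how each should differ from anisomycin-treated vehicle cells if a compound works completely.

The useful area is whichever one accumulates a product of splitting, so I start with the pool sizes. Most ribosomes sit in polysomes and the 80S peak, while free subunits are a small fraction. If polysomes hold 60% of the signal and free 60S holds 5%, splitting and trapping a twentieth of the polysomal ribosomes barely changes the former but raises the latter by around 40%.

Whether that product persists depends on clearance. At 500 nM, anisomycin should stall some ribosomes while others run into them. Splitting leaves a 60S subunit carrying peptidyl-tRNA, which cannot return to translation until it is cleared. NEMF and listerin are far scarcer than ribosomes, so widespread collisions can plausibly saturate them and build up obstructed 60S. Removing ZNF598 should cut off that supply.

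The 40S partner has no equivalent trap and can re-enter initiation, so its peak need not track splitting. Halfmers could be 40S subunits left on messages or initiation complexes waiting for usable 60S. You are also harvesting every pretreatment without anisomycin, so I can follow gains and losses across the whole gradient. Does everything leaving polysomes stay as free subunits? My estimate assumed trapping, but cleared subunits can pair up, and messages stripped to one ribosome sediment at 80S. A score confined to 60S would overlook both.

The pool sizes cannot predict how much goes each way. It took measurement to find, on evidence that is still sparse, that 80S tends to rise along with 60S as polysomes fall, and that ZNF598 loss suppresses this whole shift. Halfmers, by contrast, tend to persist, so including them would understate inhibition. A knockout profiled with and without the challenge would confirm the pattern in your hands.

I would score polysomes, 60S and 80S as fractions of total ribosomal area, omitting halfmers and 40S. For each, take one minus the compound's anisomycin-induced change divided by vehicle's, then average the three. Complete blockade should leave polysomes higher and both 60S and 80S lower than challenged vehicle. The score may not reach one, so anchor it with a knockout, and treat differences within replicate scatter as ties.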